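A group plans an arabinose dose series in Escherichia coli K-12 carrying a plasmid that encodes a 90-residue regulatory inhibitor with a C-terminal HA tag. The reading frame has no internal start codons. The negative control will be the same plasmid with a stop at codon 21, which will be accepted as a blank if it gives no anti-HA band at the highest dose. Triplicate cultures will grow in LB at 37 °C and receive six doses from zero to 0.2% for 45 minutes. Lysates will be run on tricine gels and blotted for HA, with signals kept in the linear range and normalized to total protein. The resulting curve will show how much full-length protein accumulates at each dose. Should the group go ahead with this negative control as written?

The control has one job here, which is to show what the anti-HA blot looks like when no tagged protein is made. A stop at codon 21 ends translation after 20 residues, well before the tag, so the question is whether anything could still give an HA signal or make the blank misleading.

Restarting downstream of the stop could produce a tagged fragment, but your reading frame has no internal start codons. Readthrough could produce full-length tagged protein, particularly with an amber stop in a K-12 strain carrying a suppressor such as supE. However, your acceptance test checks for this directly at the highest dose, where it should be most visible, so a detectably leaky control would be rejected.

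The 20-residue fragment might retain some inhibitory activity, and it would be invisible on the blot. That would matter if you were using this plasmid as an inactive control for growth or regulation. You are measuring only accumulation of tagged protein, and an untagged peptide in separate control cultures cannot contribute to that signal or affect the cultures that generate the curve.

An empty lane could also reflect a failed blot, since a protein this small can pass through the membrane. The induced samples carrying the intact gene test that, because a clear band from them under the same blotting conditions shows that transfer and detection worked. Any host protein recognized by the antibody should appear in the control too, which is what the blank is there to reveal.

Yes, go ahead with the control as written. I expect no HA band from the stop construct at 0.2% arabinose, and I am confident that, if it passes that test, it is a valid blank for this curve.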